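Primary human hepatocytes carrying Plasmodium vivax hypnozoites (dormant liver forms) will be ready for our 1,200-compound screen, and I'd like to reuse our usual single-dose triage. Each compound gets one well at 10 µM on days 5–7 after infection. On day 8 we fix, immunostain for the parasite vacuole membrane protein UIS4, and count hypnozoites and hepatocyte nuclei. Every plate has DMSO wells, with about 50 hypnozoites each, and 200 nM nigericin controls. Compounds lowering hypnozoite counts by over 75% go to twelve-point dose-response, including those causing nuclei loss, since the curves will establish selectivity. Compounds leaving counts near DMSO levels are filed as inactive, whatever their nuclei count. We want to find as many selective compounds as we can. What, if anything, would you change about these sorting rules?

The aim is to find as many selective compounds as possible, so the costly error is discarding one at a dose that misrepresents it. Counting noise is unlikely to do that to a strong hit. With about 50 hypnozoites per well, sampling error is around seven, and the cutoff of about twelve lies far below the control mean. Compounds that lower counts merely by destroying hepatocytes will advance, but the curves will expose them.

The inactive rule needs closer attention, because it assumes that a killed hypnozoite stops being counted. UIS4 staining shows that a vacuole membrane is present, which can remain true after the parasite dies. Its disappearance probably depends partly on a functioning host cell degrading the remains. Nigericin can show that clearance is possible by day 8, but only under the conditions that 200 nM nigericin produces.

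Consider, then, a compound that kills hypnozoites at 100 nM and poisons hepatocytes at 10 µM. It has an attractive hundredfold window, yet it is tested only at the toxic dose. If injured cells detach with their parasites, the count falls and it advances. If they stop clearing parasites and leave stained vacuoles on the plate, the count stays near DMSO and it is discarded, although a lower dose would have revealed its activity. How often this happens is unknown, but nothing in the plan excludes it, and a normal parasite count amid substantial nuclei loss cannot establish inactivity.

Slow killers could also be missed in healthy wells, although that is a limit of the day 8 endpoint which no sorting rule can repair. The toxic wells, by contrast, are already identifiable from the nuclei counts, so rescuing them costs only a limited retest.

I would therefore file compounds as inactive only when both hypnozoite and nuclei counts are near DMSO levels. Treat those with clear nuclei loss that miss the 75% cutoff as unresolved, retest them at 1 and 0.1 µM, and advance any that then meet it to the full curve.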